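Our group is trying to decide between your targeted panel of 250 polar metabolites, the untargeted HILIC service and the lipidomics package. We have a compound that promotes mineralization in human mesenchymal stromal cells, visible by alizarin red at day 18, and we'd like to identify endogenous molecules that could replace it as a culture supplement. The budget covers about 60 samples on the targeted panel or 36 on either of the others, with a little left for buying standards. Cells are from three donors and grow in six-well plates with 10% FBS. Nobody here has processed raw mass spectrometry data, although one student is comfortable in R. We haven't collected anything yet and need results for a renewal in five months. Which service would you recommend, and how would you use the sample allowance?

I'd choose the targeted panel. It gives you identified metabolites, many of them cheap to buy, in a table your student can analyze, leaving time to test supplements. Untargeted HILIC is better as a follow-up if the panel finds nothing, and lipidomics only if your compound has a suspected lipid target.

1. Find a related compound that reaches the same target without promoting mineralization, to screen out irrelevant changes.
2. Use 36 samples for cell extracts: three donors, compound, comparator or vehicle, days 3 and 7, and two wells each (three without a comparator). Early changes are likelier to drive mineralization than to result from it.
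3. Use 18 for matching spent medium, three for cell-free medium and three for extraction blanks. Ask whether pooled QCs count against your allowance.
4. Keep one FBS lot and harvest at a fixed interval after feeding. Rinse quickly with cold saline, scrape into 1 mL of 80% methanol at −80°C and store frozen. Keep parallel wells for cell counts and day 18 staining.
5. Analyze in limma, accounting for donor, and buy five to ten metabolites that change in all three, favoring those the comparator leaves unchanged. Include decreases, since some may reflect export of an active molecule. Have the facility integrate candidates in the raw medium data without an intensity threshold, and promote any that rise there.
6. Test each at roughly 10 µM, 100 µM and 1 mM in pH-adjusted medium against your compound, checking viability and including cell-free wells to catch calcium precipitation.

Book the facility now and aim for data by week ten, which leaves room for two mineralization rounds and writing.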